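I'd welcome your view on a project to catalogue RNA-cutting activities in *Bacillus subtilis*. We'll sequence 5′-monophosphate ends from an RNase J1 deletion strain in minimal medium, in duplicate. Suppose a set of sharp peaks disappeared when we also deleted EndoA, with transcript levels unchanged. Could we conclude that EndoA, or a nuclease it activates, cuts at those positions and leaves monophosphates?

You would be inferring how a product is born from a method that can display only one of its forms. When the first form is invisible and a later one is visible, the later one gets taken for the original. Blots of the enzyme PTEN show how a chemical change can govern visibility: one oxidized form largely escapes a common antibody, probably through masking of its binding site.

EndoA leaves 5′-hydroxyls, which your ligation misses. Reading the peaks literally would give you the wrong position and chemistry, and perhaps an imaginary endonuclease.

In J1-deficient cells, an unidentified activity shortens those hydroxyl ends by two nucleotides and exposes a monophosphate. The true first nucleotide stays essentially blank, and the third gives the peak, sometimes with others beyond it. So claim only that the peaks depend on EndoA. Look for its recognition motif around each, then map the same RNA by cDNA circularization. An additional EndoA-dependent end 2 nt upstream would support an ordinary EndoA cut followed by trimming.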